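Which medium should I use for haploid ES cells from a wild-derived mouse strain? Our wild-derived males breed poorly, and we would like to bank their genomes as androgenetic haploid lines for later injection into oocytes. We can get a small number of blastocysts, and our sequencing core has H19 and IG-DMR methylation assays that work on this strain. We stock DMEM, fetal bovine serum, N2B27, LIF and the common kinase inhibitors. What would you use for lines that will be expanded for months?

The usual choice is 2i/LIF, but its MEK inhibitor depletes the paternal methylation you need. Swapping in a Src inhibitor (a2i) is only a partial fix, because lines kept in serum with a2i pass early checks and then slowly lose both imprints. Don't spend scarce embryos on a serum-free start either, since those outgrowths generally cannot be passaged.

Use serum briefly instead. Keep feeders, 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin from the first day. Plate zona-free blastocysts in normally supplemented DMEM with 15% serum. At the first or second passage, change for good to serum-free N2B27 with 2 mM GlutaMAX, leaving the inhibitors and LIF unchanged. Sort for haploids regularly.

Bisulfite-sequence both regions early and before banking, and freeze lines highly methylated at both. Replace depleted lines, because changing medium later can restore global methylation without restoring imprints.

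Experience is limited to a few C57BL/6 and hybrid lines, so check your strain with late-passage assays and trial transfers. Deliver by caesarean, since natural births hide growth-retarded pups.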